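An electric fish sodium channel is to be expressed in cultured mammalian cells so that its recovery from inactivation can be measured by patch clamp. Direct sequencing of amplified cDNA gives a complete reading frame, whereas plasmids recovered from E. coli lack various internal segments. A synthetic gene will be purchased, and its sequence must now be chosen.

Suppose that features of the DNA burden bacteria or encourage recombination. Deleted plasmids then accumulate. Standard codon optimization targets expression, so it may preserve those features. Because their positions are unknown, changing as many bases as possible should give a better chance of disrupting them.

Therefore, choose synonymous codons that minimize identity, defined as bases matching the original divided by coding length. Avoid new repeats, verify the translation, and synthesize without further optimization. Such recoding has stabilized poison frog NaV1.4, but this explanation is unproven, so sequence your plasmid after regrowth.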